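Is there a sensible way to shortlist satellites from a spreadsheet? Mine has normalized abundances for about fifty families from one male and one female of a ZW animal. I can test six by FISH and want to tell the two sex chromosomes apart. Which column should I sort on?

Make two shortlists. Pick at least three tandem families, spanning high and moderate abundance, while ignoring sex bias. Similar totals can conceal different Z and W positions, or a W block outweighed by autosomal copies.

Pick up to three with female/male ratios ≥ 2 or < 0.75, or no male reads. Go by abundance first, but don't discard scarce, strongly female-biased families, which may label only W. Even an enormous female excess can be individual autosomal variation, so hybridize several animals of each sex. Neither list guarantees a marker.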